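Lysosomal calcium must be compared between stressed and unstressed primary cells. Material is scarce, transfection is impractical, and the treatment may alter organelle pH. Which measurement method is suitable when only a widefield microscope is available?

Use Fura-2 to measure calcium released from lysosomes into the cytosol. It needs few cells and no transfection, and largely avoids the pH sensitivity of luminal probes. Without 340/380 nm excitation, use Fluo-4 and ΔF/F0.

Load 2 to 4 µM Fura-2 AM for 30 minutes at room temperature, then wash and wait 20 minutes. Small chambers conserve cells. In calcium-free buffer with 0.5 mM EGTA, deplete the ER with 1 µM thapsigargin, let the signal settle, then add 200 µM GPN and compare areas under the curve.

The readout is indirect, and GPN itself can depend on lysosomal pH, so check pH in parallel wells with ratiometric LysoSensor Yellow/Blue. Compare with 20 µM ML-SA1 in separate chambers (less if saturating), remembering that this also reflects TRPML1 activity. Oxidative stress can sensitize TRPML1, partly draining the store yet enlarging the ML-SA1 peak, so less GPN release with a bigger peak suggests a tonically active channel, though confirming that takes lysosomal patch clamp.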